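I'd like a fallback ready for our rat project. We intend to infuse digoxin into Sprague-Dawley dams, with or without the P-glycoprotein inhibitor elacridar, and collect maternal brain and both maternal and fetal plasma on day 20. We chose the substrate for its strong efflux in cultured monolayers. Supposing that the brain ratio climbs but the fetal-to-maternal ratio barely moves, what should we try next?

You would be carrying a probe from a single sheet of cells into a barrier with several connected layers. Connections can give small molecules a path that misses the pumping membrane, and then even complete inhibition changes little.

Rats, like mice, have two placental syncytial layers linked by gap junctions. In mice, P-glycoprotein sits at the interface, and digoxin reports it poorly, probably because this narrow, slowly permeating drug passes directly from one cytoplasm to the other. I suspect the same in rats, though shared anatomy doesn't prove it. If so, raising the inhibitor dose would waste animals and leave you believing that placental efflux is negligible.

Change the substrate first. Paclitaxel is lipophilic and about 1.6 nm across in its narrowest projection, against roughly 1.4 nm for the pore and 1.3 nm for digoxin. That size rule is provisional, so pilot both drugs with and without elacridar at one gestational age. Establish the rat infusion rate and plateau afresh. If digoxin is taking a shortcut, paclitaxel should show a clearly larger fetal response. Before comparing them, measure protein binding in each group by equilibrium dialysis, and multiply the total ratios by the fetal-to-maternal ratio of unbound fractions.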